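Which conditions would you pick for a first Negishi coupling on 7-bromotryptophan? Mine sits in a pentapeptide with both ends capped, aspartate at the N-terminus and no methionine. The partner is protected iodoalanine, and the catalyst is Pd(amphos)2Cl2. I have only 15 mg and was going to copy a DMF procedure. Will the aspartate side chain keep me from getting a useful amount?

Worry about the DMF before the aspartate. Pentapeptides like yours dissolve poorly in it and often yield very little, which is easily blamed on a side chain. DMSO dissolves them and supports coupling even with N-terminal aspartate, so don't reject it for being a metal ligand. Expect close to half of your peptide material to become product, with roughly a quarter debrominated. Keep the aspartate, replace all the DMF with argon-degassed anhydrous DMSO, and stir the sealed reaction vigorously at 40 °C for one to two days.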